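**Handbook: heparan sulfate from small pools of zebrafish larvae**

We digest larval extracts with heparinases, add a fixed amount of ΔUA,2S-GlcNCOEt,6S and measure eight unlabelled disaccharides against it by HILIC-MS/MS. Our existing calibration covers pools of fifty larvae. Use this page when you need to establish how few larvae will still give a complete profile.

1. Inject solvent, then replicates of internal standard alone, monitoring every analyte. Solvent cannot reveal background carried by the spike.
2. Inspect ΔUA,2S-GlcNAc,6S first. It most resembles the standard and can become unmeasurable before the fragile trisulfated disaccharide does.
3. Vary the spike, because background that follows it comes from it. Keep the smallest spike giving precise areas.
4. Estimate each detection limit as 3.3s/slope, using the standard deviation (s) of analyte-to-standard area ratios in spiked blanks and the calibration slope. Pools must comfortably clear these limits.
5. Recheck new lots, since background may differ.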